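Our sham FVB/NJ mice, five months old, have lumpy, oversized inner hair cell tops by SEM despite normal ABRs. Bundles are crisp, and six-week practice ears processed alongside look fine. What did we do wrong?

Probably nothing. In FVB/NJ mice, the inner hair cell cuticular plate can enlarge and grow a small knob by about four months, so six-week ears are the wrong reference. Crisp bundles and normal young ears from the same run argue against processing, and ABRs follow bundle condition much more closely than plate shape. The cause and exact onset are uncertain, so confirm it in your colony.

I'd consider these causes, in order:

- If it is strain and age, untouched five-month-old FVB/NJ mice will look the same. Treat it as your baseline.
- If the sham procedure or vehicle is responsible, untouched littermates will look normal, and you should test each step separately. For unilateral surgery, check the opposite ear first.
- If fixative penetrated the older, denser cochleas slowly, expect smooth membrane blebs over normally sized cuticular plates. Open the apex and both windows, and perfuse gently straight after dissection.

The quickest test is three untouched, age-matched mice, with one ear for SEM and the other for phalloidin confocal imaging. Enlarged or irregular cuticular plates in tissue that was never dried rule out a drying artifact. Retired breeders will do for a first look.

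Meanwhile, keep your samples. Measure apical area and the fraction of lumpy cells blind, at matched cochlear positions, and compare treated mice with shams of the same age. Score bundles separately. SEM can confuse this bulge with damage, so check doubtful ears by TEM of radial sections. A normal older plate stays dense and homogeneous, while a damaged one may be broken up or pushed to the cell border. If the baseline swamps your effect, use younger animals or another strain.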